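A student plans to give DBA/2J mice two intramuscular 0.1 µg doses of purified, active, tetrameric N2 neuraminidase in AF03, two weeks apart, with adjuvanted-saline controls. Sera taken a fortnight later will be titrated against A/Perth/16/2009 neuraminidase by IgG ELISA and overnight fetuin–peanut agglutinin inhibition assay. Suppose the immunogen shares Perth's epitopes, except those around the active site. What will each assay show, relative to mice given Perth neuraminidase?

The antibodies begin as responses to the whole tetramer, including the active-site rim and the sides and underside of the head. Two adjuvanted doses of folded protein should elicit both groups. On transfer to Perth neuraminidase, antibodies against the altered rim largely fail to bind and are left behind, while those against shared surfaces remain.

The ELISA counts any IgG that stays bound through washing. Losing the rim antibodies would cause a large fall only if they dominated total binding. Even losing half the binding antibodies costs just one twofold dilution, so the many shared epitopes should preserve most of the titre.

The inhibition assay adds another requirement: bound antibody must stop neuraminidase from removing sialic acid from fetuin, which exposes galactose for peanut agglutinin. Rim antibodies do this most efficiently. However, fetuin is a bulky, immobilised glycoprotein, so antibodies bound elsewhere can also obstruct access, especially on virions. To erase the difference between groups, they would have to inhibit about as well as the full homologous response. Partial compensation is likelier, since many bind without blocking effectively.

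Relative to Perth-immunised mice, the expected result is a similar or modestly lower ELISA titre and a clearly lower inhibition titre, roughly severalfold or more. Inhibition need not fall to the adjuvanted-saline background, and any remainder would not demonstrate shared active-site epitopes. A small-substrate assay such as MUNANA would help distinguish direct active-site blockade from steric inhibition.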